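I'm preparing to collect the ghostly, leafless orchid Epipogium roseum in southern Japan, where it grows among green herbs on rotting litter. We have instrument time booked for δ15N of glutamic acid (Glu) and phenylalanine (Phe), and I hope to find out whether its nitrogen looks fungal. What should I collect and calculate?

Most people would calculate trophic position from Glu minus Phe, but expect that to suggest an autotroph. Plants living on fungi are roughly 10‰ above their neighbours in both, so subtraction discards the evidence.

Collect fungus-free stalks and several autotrophs within replicated 2 × 2 m plots. For each amino acid, subtract the plot's autotroph mean from the orchid's δ15N. If both differences clearly exceed reference scatter, that fits fungal nitrogen, though the form it arrives in remains unsettled. Report those two differences as your answer.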